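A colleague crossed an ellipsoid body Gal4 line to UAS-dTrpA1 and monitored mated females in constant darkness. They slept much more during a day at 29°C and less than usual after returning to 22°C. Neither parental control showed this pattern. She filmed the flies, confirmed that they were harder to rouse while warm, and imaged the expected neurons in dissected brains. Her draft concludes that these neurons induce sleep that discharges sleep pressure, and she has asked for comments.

Traces like these arise when heat activates every cell expressing dTrpA1, including any in the ventral nerve cord, which was not imaged here. Brain neurons could produce the extra sleep while cord neurons produce the later decrease. Her controls establish that the changes need both transgenes and that the inactivity is sleep, but they do not locate the cells behind either phase.

I recommend one experiment before she claims homeostasis, provided her target neurons do not express tsh.

She should cross the driver both to UAS-dTrpA1 and to a stock carrying UAS-dTrpA1 with tsh-Gal80, which represses Gal4 in the cord. Each parental control is needed with and without Gal80. GFP images of brain and cord, taken at identical settings, must show that Gal80 removes cord signal and leaves the ellipsoid body labelled.

All genotypes should then run together, again as mated females in darkness, through a 22°C baseline, 24 hours at 29°C and at least one full recovery day. For activation and recovery separately, the effect is (experimental sleep − its baseline) − (control sleep − its baseline). She should test whether Gal80 changes each effect. A drop that merely stops being significant has not been shown to shrink.

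If induction stays and the drop goes, brain neurons promote sleep, but the drop needs tsh-expressing cells, probably in the cord, and should not be called rebound. This reading requires comparable induction, because less induced sleep could also weaken a real rebound. If both stay, homeostasis is possible but unproven. If both go, she cannot assign either to her target alone.

Cha-Gal80 is a poor substitute, since it may remove both phases together. To implicate the ellipsoid body specifically, she should also activate drivers that share the other expression but lack those neurons.

The evidence for separable phases is narrow, and genuine rebounds occur, so her interpretation may survive this test.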